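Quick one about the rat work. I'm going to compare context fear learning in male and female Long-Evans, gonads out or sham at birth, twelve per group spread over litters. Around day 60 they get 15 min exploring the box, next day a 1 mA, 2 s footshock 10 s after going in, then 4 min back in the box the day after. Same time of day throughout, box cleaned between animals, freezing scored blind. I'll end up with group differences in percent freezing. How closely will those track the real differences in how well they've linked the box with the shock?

Freezing depends partly on how strong the shock feels, and sex and gonadal hormones can shift shock thresholds. That would matter most with a current that some rats barely noticed. Flinch and jump thresholds are roughly a few tenths of a milliamp, though, and group differences are smaller still, so 1 mA for two seconds will be clearly aversive to everyone. A single shock also usually leaves freezing below ceiling, and the pre-exposure lets rats retrieve the context within those ten seconds. With matched testing and blind scoring, your group differences should track the strength of the box-shock association reasonably closely, within the sampling noise of twelve rats per group.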